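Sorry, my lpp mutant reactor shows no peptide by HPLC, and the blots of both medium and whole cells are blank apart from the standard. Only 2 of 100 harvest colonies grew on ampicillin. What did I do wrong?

Most likely, plasmid-free cells took over, which is an easy trap. Leaky lpp mutants release beta-lactamase, quickly destroying the ampicillin.

1. Plate your seed stock with and without ampicillin, including any saved inoculum or preinduction samples, to locate the loss.
2. Retransform, and confirm expression by blotting an induced flask culture before another run.
3. Keep seed cultures short, and resuspend them in fresh medium before inoculating. Carbenicillin at 100 mg/L helps only modestly.
4. Limit basal expression, using glucose for a lac-based promoter, and induce later and more gently. Aim for over 90% resistant colonies at induction.

If loss recurs, switch to kanamycin selection, checking that your mutant isn't already resistant, or add a cer or par stability locus. Streak the harvest too, to exclude a contaminant.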